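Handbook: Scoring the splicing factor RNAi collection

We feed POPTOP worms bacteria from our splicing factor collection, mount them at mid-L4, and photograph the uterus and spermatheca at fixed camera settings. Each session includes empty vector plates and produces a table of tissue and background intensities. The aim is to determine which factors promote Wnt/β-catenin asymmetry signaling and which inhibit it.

Never assign either role from brightness alone. Signaling normally lowers nuclear POP-1, but this multicopy reporter can rise with nuclear POP-1 in the L4 somatic gonad. Losing an activator can therefore resemble losing an inhibitor.

1. Run sys-1 RNAi and a temperature-sensitive lit-1 mutant shifted for the final day. Expect roughly tenfold dimming and two- to threefold brightening, respectively, although both genes are activators. Labs have had mixed results, so verify this yourself, and repeat it whenever tissue, stage or shift timing changes.
2. Divide background-subtracted intensity by that of matched controls. Set thresholds from control variation, because basal signal is faint and noisy.
3. Log hits as "raises reporter" or "lowers reporter." An increase could reflect stronger signaling or failed POP-1 export.
4. Retest bright hits with a pop-1 or sys-1 fragment in the same RNAi vector. The increase should vanish. This establishes dependence, but does not show that endogenous targets follow the reporter.
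5. Image GFP::POP-1 and LIT-1::GFP in the gonad, since whole-worm blots can hide local changes. More nuclear POP-1 with less LIT-1 suggests impaired export.
6. Count seam cells, because validated gonadal targets are lacking. Normal is 16 per side, fewer suggests the unsignaled anterior fate, and about 35–45 indicates lost POP-1 repression. Feeding from hatching can miss this, so treat mothers, weakening RNAi for essential genes.
7. Divide posterior by anterior nuclear GFP::POP-1 in seam sisters. Expect about 0.75 normally and nearly 1 when asymmetry is lost. Counts need this context because both too little and too much LIT-1 reduce them.
8. Classify from steps 5–7, which matter most. A bright hit with excess nuclear POP-1 and fewer seam cells probably restrains POP-1 and may promote signaling. Leave uncorroborated hits unclassified.

Keep conclusions cautious. Seam evidence is indirect, the link between POP-1 and brightness is correlative, and increased SYS-1 remains possible.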